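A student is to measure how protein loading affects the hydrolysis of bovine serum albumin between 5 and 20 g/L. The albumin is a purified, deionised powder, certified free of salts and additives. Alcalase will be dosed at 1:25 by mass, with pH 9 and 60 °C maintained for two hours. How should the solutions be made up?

A series made from a blood product invites caution, because other ingredients may rise with the protein and impair the reaction. DNA prepared from blood cultures after human-cell removal can likewise disable sequencing pores, probably through carried-over contaminants. In whole citrated plasma, dialysable solutes lower hydrolysis by about a third even at 5 g/L, and create a false appearance of substrate inhibition.

Such interference requires solutes that arrive with the protein. This albumin has already been separated from plasma and deionised, so weighing out more brings no extra plasma salts or anticoagulant.

The ordinary procedure is therefore correct. Dissolve the powder in distilled water, measure the stock's protein concentration, and dilute to each loading. Bring each solution to temperature and pH, add 1 mg of enzyme per 25 mg of protein, and calculate hydrolysis from the base consumed.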